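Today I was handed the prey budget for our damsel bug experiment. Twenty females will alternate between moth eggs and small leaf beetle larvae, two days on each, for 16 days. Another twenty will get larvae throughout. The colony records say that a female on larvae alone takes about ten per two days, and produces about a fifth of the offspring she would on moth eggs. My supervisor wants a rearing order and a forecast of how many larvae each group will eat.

My first thought is 80 larvae per female on the continuous diet and 40 on the alternating one. But that assumes both females are equally hungry when larvae arrive. The ten comes from animals that never get a good meal. Mine will have just left moth eggs, and can probably sit out most of a two-day gap on reserves.

First, I compare the foods. A fivefold difference in fecundity tells me to expect a strong drop in feeding on larvae, even when they are the only food present.

Second, I estimate consumption per larval period as r × B. B is ten, and the starting multiplier r for two-day alternation is 0.3. That makes three larvae per period, or twelve over four periods. If we served both foods together, I would start at 0.1.

Third, I work out relative intake as r × f, with f the fraction of time on larvae. That is 0.3 × 0.5, or 15%, which matches twelve out of 80.

The order must cover what I offer, however. At 15 larvae per dish, I need 20 × 8 × 15 = 2,400 for the continuous group and 1,200 for the alternating group, plus larvae for the pilot and predator-free dishes.

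Fourth, I add eggs alone, no prey, and eggs alternating with no prey. If females do as well with empty gaps as with larvae, the larvae contribute little nutrition. Half the alternating replicates will start on each food.

Fifth, I pilot several cycles. I will offer equal numbers, count live larvae at every change, note predator deaths, and correct for escapes and natural deaths using the predator-free dishes. Corrected consumption per larval period under alternation, divided by that on larvae alone, gives my own r.

I need that check because 0.3 has narrow support, from a different bug. If ours carry smaller reserves or favour these larvae, they will eat more.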